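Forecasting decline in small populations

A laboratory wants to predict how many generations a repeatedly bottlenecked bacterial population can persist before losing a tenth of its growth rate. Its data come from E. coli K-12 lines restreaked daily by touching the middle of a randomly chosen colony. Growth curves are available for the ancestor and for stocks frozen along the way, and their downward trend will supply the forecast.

A quick extrapolation would probably predict the loss too early. A colony's starved middle is thought to favor hardy, slow-growing cells, so sampling it daily exaggerates the decline. Sampling the rim understates it.

Obtain the trend from lines propagated differently. Lift each randomly chosen colony whole, vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain, and streak that suspension. Label any forecast from the older stocks as based on center picking. No reliable correction factor exists, so measure the gap by running both procedures together.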